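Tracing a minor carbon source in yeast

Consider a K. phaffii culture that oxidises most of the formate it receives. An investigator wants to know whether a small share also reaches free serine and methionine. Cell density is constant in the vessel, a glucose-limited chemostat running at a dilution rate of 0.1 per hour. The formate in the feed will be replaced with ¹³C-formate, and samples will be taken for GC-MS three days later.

A late harvest can understate assimilation when non-growing cells depend on formate for all their energy. They probably starve, allowing unlabelled biomass carbon to dilute their free metabolites, and are better sampled at about 24 hours. Here, however, glucose supplies energy, and constant density means that growth balances washout. The three-day plan is appropriate.

Switch the feed and wait the customary five or more residence times. Residence time is the reciprocal of dilution rate, here 10 hours, so 72 hours is ample. Confirm a plateau with two samples taken several hours apart.

Quench in 60% methanol at about −27 °C, filter promptly, and extract with hot 75% ethanol. Treat unlabelled-formate controls identically. Correct for natural isotopes other than the metabolite's own carbons, convert areas to fractions, and subtract sample M+0 from control M+0. Use fragments whose controls lie within 5% of theory, and require a difference greater than both that measured error and replicate scatter. Label beyond the carboxyl carbon supports direct incorporation.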